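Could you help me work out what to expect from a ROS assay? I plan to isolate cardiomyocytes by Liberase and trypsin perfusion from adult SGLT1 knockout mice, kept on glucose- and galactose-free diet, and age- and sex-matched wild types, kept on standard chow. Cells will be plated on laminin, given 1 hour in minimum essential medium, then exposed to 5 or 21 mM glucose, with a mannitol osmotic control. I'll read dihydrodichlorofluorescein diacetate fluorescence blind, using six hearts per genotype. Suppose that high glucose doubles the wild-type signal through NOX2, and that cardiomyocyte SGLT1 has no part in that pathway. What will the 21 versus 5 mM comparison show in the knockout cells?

The prediction depends on whether the knockout cells retain the machinery that links high glucose to NOX2. By the stated assumption, SGLT1 is not part of it. Cardiomyocytes take up most of their glucose through GLUT4 and GLUT1, so the deletion should also leave glucose entry largely intact.

The main concern is that diet differs along with genotype. The knockouts need their diet because they absorb glucose and galactose poorly, and the replacement nutrients could shift cardiac fuel preference or antioxidant capacity. Such adaptations could outlast isolation and an hour in medium. However, these mice maintain blood glucose through gluconeogenesis, so their hearts have been exposed to it throughout life. Each heart also supplies its own 5 mM reference, which largely accounts for differences in baseline fluorescence and dye loading.

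To erase a doubling, the diet would have to nearly disable the route to NOX2, greatly increase oxidant removal, or activate NOX2 so strongly at baseline that little reserve remained. Nothing described suggests a change of that size in otherwise healthy animals. A modest shift in baseline or response amplitude is more plausible. Diet would matter chiefly if the knockout response were unexpectedly blunted, in which case wild types fed the same diet would be needed before attributing the difference to SGLT1.

The knockout cells should therefore show roughly twice the fluorescence at 21 mM glucose as at 5 mM, much like the wild types, while the mannitol control should stay near baseline. Absolute signals may differ somewhat between genotypes, but the fold increase within each heart should be preserved, indicating that SGLT1 is not required for the response.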